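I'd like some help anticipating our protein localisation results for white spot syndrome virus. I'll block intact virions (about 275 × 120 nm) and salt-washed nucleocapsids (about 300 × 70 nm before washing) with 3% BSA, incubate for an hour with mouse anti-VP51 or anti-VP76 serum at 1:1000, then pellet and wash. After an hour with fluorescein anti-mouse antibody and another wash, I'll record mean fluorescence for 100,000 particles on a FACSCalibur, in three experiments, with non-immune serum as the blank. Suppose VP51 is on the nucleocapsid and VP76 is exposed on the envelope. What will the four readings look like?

Antibodies cannot cross an intact envelope, so VP51 is accessible only after stripping, which removes VP76. These particles are near the FACSCalibur's scatter limit, but could that erase the contrast? It is unlikely to, because repeated structural proteins bind many labelled antibodies, pelleting leaves some readily detected clumps, and you average 100,000 events. Small size dims the signal without changing which protein is accessible, and non-immune serum accounts for nonspecific binding within each preparation.

Expect intact virions to read clearly above the blank with anti-VP76 and near it with anti-VP51. Nucleocapsids should show the reverse, clearly positive with anti-VP51 and near the blank with anti-VP76.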